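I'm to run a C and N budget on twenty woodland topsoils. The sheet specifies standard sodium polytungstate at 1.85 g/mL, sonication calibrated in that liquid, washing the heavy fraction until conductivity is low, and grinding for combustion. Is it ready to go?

I'd normally query the sonication energy, but it's calibrated in the right liquid. The conductivity endpoint bothers me more, because it tracks the contaminant and ignores the analyte. Anything that goes uncollected lowers a total unnoticed. Lung rinses can similarly understate inflammation from damaging fibres, possibly because immune cells stay trapped in tissue. My uncollected part would be in the wash water, and I'd undervalue the mineral-associated pool.

So it isn't ready. Rinsing frees organic matter from sodium-saturated pellets, and about a tenth of the soil's carbon goes in three washes. I'll aspirate, skip washing, dry at about 50 °C and grind the whole pellet. Each pool will be concentration times salt-inclusive mass, divided by starting dry soil mass. Because the salt stays, and standard polytungstate can push nitrogen recovery above 100%, I'll order the low-nitrogen grade and confirm that the powder is clean of C and N before starting.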